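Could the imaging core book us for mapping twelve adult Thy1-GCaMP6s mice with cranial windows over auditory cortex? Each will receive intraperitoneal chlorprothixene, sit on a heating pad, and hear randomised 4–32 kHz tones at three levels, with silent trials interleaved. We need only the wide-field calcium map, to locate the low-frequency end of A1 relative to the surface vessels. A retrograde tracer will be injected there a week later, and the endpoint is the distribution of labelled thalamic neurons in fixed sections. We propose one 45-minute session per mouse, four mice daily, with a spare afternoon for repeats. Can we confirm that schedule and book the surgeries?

What the camera will give you is a change in green fluorescence after each tone, pooled mostly from excitatory cells and their processes in the upper cortex. You need that to become a spot on the vessel pattern that you can find again with a pipette. The signal therefore has to be driven by sound, reveal which field is A1, and stay put for a week.

Chlorprothixene could alter response amplitude or tuning width, which would matter if those were your measurements. The position of the low-frequency region, however, rests on the arrangement of thalamic inputs, and sedation generally leaves that coarse layout readable. Your endpoint is tracer in fixed tissue, and a single dose a week before injection is unlikely to change those connections. The heating pad covers the cooling that comes with sedation.

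Blood flow also changes green fluorescence, and spontaneous activity can resemble a response. But GCaMP6s gives a strong signal that begins before the slower vascular one, while randomised tones and silent trials separate evoked activity from background. Neighbouring auditory fields have low-frequency regions too, so a single tone would be ambiguous. Your three octaves supply the gradients that distinguish the fields, and three levels let you see past the spread caused by loud tones. Some adult mice lose sensitivity near 32 kHz, depending on background and age, but the low and middle frequencies should still orient the map, and your target lies at the end least affected.

The large surface vessels are stable over a week and are imaged in the same frame as the responses, so the location should carry over to surgery. As for time, 45 minutes allows many repeats of each stimulus even with this slow indicator. Four mice take three hours of imaging a day, leaving room for preparation, and twelve fit into three days with the spare afternoon available for a poor map.

Confirm the schedule as proposed and book the surgeries for a week after each mouse's session.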